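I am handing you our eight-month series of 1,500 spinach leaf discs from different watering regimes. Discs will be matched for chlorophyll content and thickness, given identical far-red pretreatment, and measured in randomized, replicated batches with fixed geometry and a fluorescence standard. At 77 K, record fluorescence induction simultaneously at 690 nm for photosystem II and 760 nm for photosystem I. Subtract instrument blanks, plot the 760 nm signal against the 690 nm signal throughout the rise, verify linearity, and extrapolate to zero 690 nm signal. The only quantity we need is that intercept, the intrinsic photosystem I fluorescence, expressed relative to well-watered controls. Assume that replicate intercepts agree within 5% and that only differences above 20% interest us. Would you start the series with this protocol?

Let's see what the intercept needs in order to mean what we want. As I know this method, closing photosystem II centers at 77 K raises their own fluorescence and the energy they pass to photosystem I in proportion, while directly excited photosystem I emission stays roughly constant. Extrapolating to zero removes the proportional part. The question is whether watering breaks that separation.

Photosystem II has an emission tail at 760 nm, but that tail scales with its 690 nm signal, so it changes the slope and drops out of the intercept. A drought-induced change in spillover likewise goes into the slope.

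Leaves reabsorb 690 nm light much more than dilute chloroplast suspensions do. Yet multiplying the horizontal axis by a constant leaves the intercept alone, and 760 nm light is only weakly reabsorbed. The two channels do sample different depths, which could bend the plot, but you check linearity, and matched chlorophyll, thickness and geometry should make residual bias similar in treatments and controls.

Watering could also leave the antennae distributed differently at sampling. Identical far-red pretreatment addresses the reversible part of that, while a lasting change in the photosystem I antenna belongs in the quantity we want. Drift over eight months is covered by the standard and randomized batches.

The hardest objection is constant emission at 690 nm, from photosystem I or detached antennae, because it would shift the intercept without spoiling linearity. However, photosystem I emits little there at this temperature, and free antenna emission peaks nearer 680 nm. To mislead us, the offset would have to differ between regimes enough to move the intercept by a fifth. That is conceivable in badly damaged tissue, but nothing about these matched discs suggests it.

Finally, extrapolation amplifies noise, but your 5% agreement already refers to the intercepts, leaving a comfortable margin below 20%. I am reasonably confident that the protocol supports this relative comparison, so yes, I would start the series as written.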